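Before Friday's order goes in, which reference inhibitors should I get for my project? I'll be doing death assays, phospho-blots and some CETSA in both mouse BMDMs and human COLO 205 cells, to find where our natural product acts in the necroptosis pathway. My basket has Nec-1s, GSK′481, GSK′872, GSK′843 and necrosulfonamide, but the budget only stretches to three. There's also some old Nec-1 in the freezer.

Buy Nec-1s, GSK′872 and necrosulfonamide, which give you one reference for each step of the pathway.

1. Nec-1s inhibits RIPK1 in both species. Use 10 µM, and make it your CETSA positive control for RIPK1.
2. GSK′872 inhibits RIPK3 in both. Start at 1 to 3 µM and include an inhibitor-only well, because it can trigger apoptosis, especially at higher concentrations. It is unlikely to shift endogenous RIPK3 in CETSA, so plan to test that target by thermal shift or kinase assay on recombinant protein, where it does work as a control.
3. Necrosulfonamide blocks human MLKL at about 1 to 5 µM. Use it in COLO 205 only, as mouse MLKL lacks the cysteine it targets.

GSK′481 is much weaker against mouse RIPK1, and GSK′843 largely duplicates GSK′872. Your old Nec-1 will do for pilot death assays, but it is less potent and also inhibits IDO, so I wouldn't substitute it for Nec-1s in the paper.

Pretreat for 30 to 60 minutes before TNF, Smac mimetic and zVAD, then compare your natural product's phospho-RIPK1, phospho-RIPK3 and phospho-MLKL pattern with the references. Necrosulfonamide should prevent death while leaving MLKL phosphorylated. It isn't guaranteed to give a thermal shift either, so a flat CETSA won't exclude MLKL or RIPK3.

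Before Friday, check that your phospho-antibodies cover both species, as you will often need separate ones.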